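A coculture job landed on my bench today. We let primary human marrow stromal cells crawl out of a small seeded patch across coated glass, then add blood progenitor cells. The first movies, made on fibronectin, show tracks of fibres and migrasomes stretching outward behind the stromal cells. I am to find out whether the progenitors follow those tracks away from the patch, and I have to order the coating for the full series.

My one hesitation is that fibronectin does not necessarily give these cells their highest migrasome count. Stationary stromal cells make migrasomes too, as their borders draw back, and when sheer number is the goal I would start with poly-L-lysine.

But the progenitors need a route to follow, and that route exists only if a stromal cell has travelled. A dense halo around a cell still sitting in the patch would tell me nothing about following. Choosing the coating for migration is exactly right, so I am ordering fibronectin.

At 5 µg/cm², each 4 cm² chamber needs 20 µg, which I can supply as 1 mL at 20 µg/mL. I will use cells between passages 3 and 5, record their outward movement for about a day, and then add the progenitors. I will compare progenitor movement along the tracks with movement over nearby coated glass that no stromal cell has crossed. Afterwards I will fix the chambers and check the vesicles for TSPAN4.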